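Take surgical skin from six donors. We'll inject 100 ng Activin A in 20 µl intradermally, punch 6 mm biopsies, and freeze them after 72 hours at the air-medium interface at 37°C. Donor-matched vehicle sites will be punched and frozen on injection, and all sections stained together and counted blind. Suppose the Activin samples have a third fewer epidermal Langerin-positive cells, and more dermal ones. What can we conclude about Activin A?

The two groups differ in more than Activin A. The vehicle sites are frozen immediately, whereas the Activin sites spend 72 hours as wounded, cultured tissue. Both receive a needle and fluid, but only one has time to respond. Excision and culture release signals such as IL-1 and TNF that make Langerhans cells leave the epidermis and travel through the dermis, beginning within about a day.

The size of that background can be set against the result. A 6 mm punch has about 28 mm² of epidermis, which at roughly 500 to 1,000 Langerhans cells per mm² holds 14,000 to 28,000 cells. Losing a third means about 5,000 to 9,000 departures, or around 13% of the remaining cells each day. Untreated explants can readily lose a few tens of percent over three days, so spontaneous emigration could supply the whole effect. Because normal dermis contains few Langerin-positive cells, even a fraction of those migrants in transit would raise its count noticeably. Donor matching and blind counting cannot separate this from a treatment effect.

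The dose offers no way around the problem. At about 26 kDa, 100 ng in 20 µl is roughly 200 nM, well above signalling concentrations. Diffusion and binding will lower that over hours to days, while the response to culture continues throughout. Activin could therefore have increased emigration, restrained it or done nothing, and still have produced this pattern.

Nothing specific can be concluded about Activin A, and the likeliest explanation is ordinary emigration during explant culture. The experiment needs donor-matched vehicle-injected punches cultured for the same 72 hours in separate wells, with the immediately frozen samples kept as a baseline. Uninjected cultured punches would show the contribution of injection, and counting cells in the medium would track those that leave altogether. Only a difference from cultured vehicle can be attributed to Activin A.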